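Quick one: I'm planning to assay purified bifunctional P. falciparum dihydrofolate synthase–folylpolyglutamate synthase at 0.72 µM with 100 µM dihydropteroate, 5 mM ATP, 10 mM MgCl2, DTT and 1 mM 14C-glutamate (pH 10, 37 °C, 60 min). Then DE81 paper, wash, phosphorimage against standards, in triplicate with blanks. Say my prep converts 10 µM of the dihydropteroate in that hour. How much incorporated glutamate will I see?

The obvious reading is 10 µM glutamate incorporated, because each dihydropteroate takes one glutamate to become dihydrofolate. That is 10 pmol per microlitre of reaction spotted, or 1% of your total label.

What could undo that is the enzyme's second activity. If it added more glutamates to the newly made dihydrofolate, you would count more than one label per dihydropteroate consumed, and DE81 would retain those products together. For that to matter, though, the dihydrofolate must compete well with the remaining starting material. It rises from zero to only 10 µM, averaging about 5 µM, while dihydropteroate stays at 90–100 µM. If the enzyme used the two equally efficiently, second additions would contribute roughly 5% extra, or about 0.5 µM. A large excess would need a strong preference for dihydrofolate, or repeated additions without product release, and nothing you describe suggests either. Your 10 µM is also about 14 turnovers per enzyme, with ATP and glutamate barely depleted, so this is ordinary steady-state conversion with plenty of competing substrate throughout.

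The one-to-one reading holds. Expect about 10 µM incorporated glutamate after blank subtraction, perhaps slightly more, which is about 100 pmol in a 10 µl spot and corresponds to roughly 0.23 turnovers per enzyme per minute.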